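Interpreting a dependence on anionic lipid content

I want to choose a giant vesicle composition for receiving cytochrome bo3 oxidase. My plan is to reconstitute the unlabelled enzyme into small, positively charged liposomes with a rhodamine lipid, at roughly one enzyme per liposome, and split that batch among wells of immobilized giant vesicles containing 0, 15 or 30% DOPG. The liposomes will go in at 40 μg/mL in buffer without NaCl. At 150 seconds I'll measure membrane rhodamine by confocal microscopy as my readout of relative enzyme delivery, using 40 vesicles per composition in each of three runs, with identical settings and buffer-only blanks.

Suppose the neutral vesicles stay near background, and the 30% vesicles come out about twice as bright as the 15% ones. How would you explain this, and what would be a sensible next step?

Let's put supply beside capacity. At 40 μg/mL we have roughly 50 μM lipid, or 0.3 liposomes per cubic micrometre if they are 100 nm across. Diffusion could bring roughly ten thousand to a 10 μm vesicle in 150 seconds, carrying about as much membrane as the vesicle itself. With no NaCl to screen the attraction, DOPG should capture them efficiently, while neutral vesicles stay dark.

Could uptake already be levelling off? Each liposome cancels some negative charge. If they contain, say, 30% cationic lipid, neutralizing 15% DOPG takes roughly a quarter to half a vesicle's worth of membrane, and 30% takes twice that. Those amounts are within reach, so the twofold difference may reflect capacity more than speed. Either way, more DOPG brings in more material.

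Does rhodamine then track enzyme? At one enzyme per liposome, roughly a third or more are empty, but splitting one batch should make that largely cancel. Docked or hemifused liposomes matter more, because they fluoresce without inserting enzyme. Opposite charges at low salt favour fusion, and the 30% vesicles would need half the insertion efficiency to erase their lead. That seems unlikely, although the exact factor could shift.

We would explain the result as electrostatically driven capture and fusion increasing with DOPG, and take 30% forward. The twofold figure measures associated lipid and only approximates enzyme delivery. Next, we should wash into assay buffer and compare quinol-driven proton pumping at 15 and 30% using encapsulated pH dye, with enzyme-free liposomes as the control.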